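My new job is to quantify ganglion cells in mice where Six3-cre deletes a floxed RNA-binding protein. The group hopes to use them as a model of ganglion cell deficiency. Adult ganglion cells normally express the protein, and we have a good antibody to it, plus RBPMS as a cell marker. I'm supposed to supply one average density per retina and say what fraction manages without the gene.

I should mark nasal on every eye and co-stain the wholemounts for our protein and RBPMS. An average can demonstrate loss, but it can't tell me whether the remaining cells ever lost the protein. With Rx-cre and floxed Nfia, large nasal areas lack NFIA entirely, yet the AII amacrine cells left elsewhere still contain it.

I'll express double-positive density in nasal, dorsal and ventral fields relative to the same littermate regions. If nasal comes out lowest, central dorsoventral sections would miss our best deletion. I'd then try counting nasal retina separately against matched positions, picking fields by absent protein and ignoring how empty they look.

Can I count on this working? The stain will identify survivors that retain protein, and those are no evidence of managing without the gene. The nasal bias belongs to one Rx-cre colony and may not carry over to our driver. Separate counting is only worth a try, with no established advantage over pooling. I'll orient the first litter and let its staining set the sampling plan.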